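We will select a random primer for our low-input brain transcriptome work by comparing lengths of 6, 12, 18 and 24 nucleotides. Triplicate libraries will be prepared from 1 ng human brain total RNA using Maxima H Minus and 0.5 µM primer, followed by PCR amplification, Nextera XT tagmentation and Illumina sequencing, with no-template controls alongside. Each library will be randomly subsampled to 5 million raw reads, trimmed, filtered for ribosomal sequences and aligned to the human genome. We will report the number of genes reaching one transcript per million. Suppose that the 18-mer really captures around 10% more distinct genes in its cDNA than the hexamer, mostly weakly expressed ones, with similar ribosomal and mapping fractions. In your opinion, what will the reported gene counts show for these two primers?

If I imagine this comparison picking the wrong primer despite clean no-template controls, I first suspect the subsampling, since those controls say nothing about whether weak genes get enough reads. Of 5 million raw reads, perhaps 0.5 to 2 million will be assigned to genes, because random priming of total RNA spends many on ribosomal sequences. An average-length gene at one transcript per million then gets roughly 0.5 to 2 reads, and one at five gets roughly 2.5 to 10. Borderline genes will drop in and out, but similar ribosomal and mapping fractions give both primers the same usable depth. Much shallower sampling could hide the advantage, whereas deeper sequencing cannot recover genes missing from the hexamer cDNA.

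Next I wonder whether the extra genes could nearly all fall below the reporting threshold. One nanogram of total RNA holds roughly 10 to 30 million mRNA molecules. If something like a tenth are represented in the library, even one or a few captured molecules amount to around one per million. Uneven amplification and length normalisation will scatter those values, but a good share of the extra genes should qualify. Together they take up too little of the library to push many other genes below the cutoff.

The blanks would also miss genomic DNA carried in with the RNA, which could create false low-level genes. To reverse the ranking, though, it would have to add hundreds to a thousand or more genes preferentially to the hexamer libraries. Nothing here suggests that, and it is unlikely with DNase-treated RNA.

I expect the reported counts to favour the 18-mer, by several percent up to around 10%, with the gain concentrated among weakly expressed genes. For illustration, 12,000 genes with the hexamer might become roughly 12,600 to 13,200. The exact margin will depend on depth and threshold, but the ranking should hold.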